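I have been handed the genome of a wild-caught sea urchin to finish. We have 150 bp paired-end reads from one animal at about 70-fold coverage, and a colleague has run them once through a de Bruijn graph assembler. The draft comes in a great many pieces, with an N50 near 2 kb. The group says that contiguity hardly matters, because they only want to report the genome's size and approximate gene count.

Can I just add up the pieces? A wild urchin is a diploid that may well exceed 1% heterozygosity, so its alleles could have assembled separately. A shattered draft can be about half again too long while still lacking real sequence, which would spoil both numbers.

I need expectations first, so I will estimate haploid size and heterozygosity from the raw reads' k-mer spectrum. Then comes the deciding check. I will map the reads back, remove duplicates, call variants, and divide SNP count by assembly length. Expected depth is mapped bases divided by estimated haploid size. If each allele has its own contig, reads will go to their own copy, depth will drop, and SNPs will vanish. Excess length with low heterozygosity therefore means expansion.

Discarding short contigs would only conceal that. Since one small parameter change can cause shattering, I will reassemble at neighboring settings, compare totals at 200 bp and 1 kb cutoffs, and distrust any run that shrinks sharply. I will count genes on a contiguous run that matches the k-mer estimates. The size of this effect rests on little evidence, so my own runs must tell me how large it is here.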